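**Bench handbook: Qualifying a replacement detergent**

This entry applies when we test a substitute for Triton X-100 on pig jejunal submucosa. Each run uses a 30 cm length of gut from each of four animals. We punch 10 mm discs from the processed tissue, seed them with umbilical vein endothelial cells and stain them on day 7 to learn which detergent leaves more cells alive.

1. Separate smooth from wrinkled tissue before assigning detergents. These regions run side by side, so simple lengthwise halves may be unequal materials.
2. Randomize pieces of each region from every pig to both detergents. The viability advantage of smooth tissue can reach tens of points and overturn the ranking.
3. Keep region labels on all discs, even when DNA, collagen and histology match, because those checks miss the difference.
4. Subtract Triton viability from substitute viability within each pig and region. Average across pigs, pooling regions only when their differences agree, so that like is compared with like.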